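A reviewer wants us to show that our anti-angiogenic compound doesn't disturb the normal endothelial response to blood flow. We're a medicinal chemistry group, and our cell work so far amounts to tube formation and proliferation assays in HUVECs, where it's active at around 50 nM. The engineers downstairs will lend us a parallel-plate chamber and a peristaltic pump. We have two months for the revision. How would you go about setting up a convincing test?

I'd test whether HUVECs still align and induce KLF2 after 24 hours at 12 dyn/cm², which covers both morphology and signaling.

- Grow cells at passage 2 to 5 to full confluence on fibronectin-coated slides.
- Four hours before flow, switch to M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. In EBM-2 with 2% serum, HUVECs may align without needing VEGFR2, which could hide an effect on that pathway.
- Compare vehicle, 50 nM and 250 to 500 nM compound, each static and under flow, in three independent experiments. Pretreat for an hour and keep compound in the circulating medium, with matched DMSO at 0.1% or less.
- Stain for VE-cadherin, actin and nuclei, then measure orientation, elongation and cell density blind in central fields.
- Measure KLF2 and NOS3 by qPCR from parallel slides. Report effects with confidence intervals against a margin chosen beforehand, since a nonsignificant difference alone won't convince.

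Ask the engineers to calibrate the flow and add a pulse dampener and bubble trap. Run everything in the incubator with medium equilibrated overnight, since bubbles strip cells. Tubing can absorb lipophilic compounds, so check the concentration by LC-MS after a cell-free run.

Allow two weeks to get vehicle cells aligning and four for experiments. With only one chamber, prioritize vehicle and the higher dose, or split each slide between staining and RNA. If the rig isn't working by week three, use six-well plates on an orbital shaker and analyze the periphery.

If your compound inhibits VEGFR2 signaling, a real effect is plausible, so keep both doses to look for a window. Serum can bind compound, so confirm its potency in the flow medium.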